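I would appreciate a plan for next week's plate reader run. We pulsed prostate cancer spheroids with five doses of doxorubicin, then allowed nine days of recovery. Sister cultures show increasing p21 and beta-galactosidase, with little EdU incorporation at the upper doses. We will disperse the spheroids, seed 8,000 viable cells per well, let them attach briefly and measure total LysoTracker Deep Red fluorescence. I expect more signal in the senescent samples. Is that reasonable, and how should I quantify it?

Yes, an increase is a reasonable expectation. Total Deep Red behaves as a viability readout when intact spheroids end a short treatment with different amounts of living tissue. The treated ones are smaller, so their totals fall despite any slight brightening. By seeding 8,000 viable cells in every well, you remove that difference. Your total will reflect staining per cell, which commonly rises in established senescence.

1. Disperse all samples in the same way, wash away debris, and seed at least three wells per condition. Include vehicle-treated cells that have had identical handling.
2. Seed additional wells from every condition to leave unstained. These account for autofluorescence and any residual drug signal. Also prepare cell-free wells with and without dye.
3. Allow the same short attachment period throughout, so that controls have little time to divide. Confirm under the microscope that attachment is comparable.
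4. Stain with one dye concentration for one fixed time. For attached cells, 50 nM for 30 minutes at 37 °C is a reasonable starting point.
5. Gently replace the medium with phenol-red-free medium and read the live cells promptly. Use far-red settings and a single gain that keeps the brightest wells below saturation.
6. Subtract the appropriate cell-free blank from each well. Then subtract each condition's unstained value from its stained value, and divide by the corresponding result for vehicle.
7. Plot this fold change against dose and repeat with independent cultures. Fit a rising sigmoid only if the points define both plateaus. With five doses, reporting the individual fold changes may be more defensible.

Describe an increase as greater acidic compartment staining for the same number of cells. The dye alone does not establish senescence, but together with your p21, beta-galactosidase and EdU results, it would support that interpretation.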